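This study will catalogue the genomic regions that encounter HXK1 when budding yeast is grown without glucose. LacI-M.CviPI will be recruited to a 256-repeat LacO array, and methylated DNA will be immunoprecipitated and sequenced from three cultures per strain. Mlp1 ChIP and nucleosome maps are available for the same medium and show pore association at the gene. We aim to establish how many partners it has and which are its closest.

**Viewpoints.** The primary array will lie 7–9 kb from the HXK1 attachment, with no Mlp1 peak nearer in either direction. A secondary array at 2–3 kb will serve only to pick out the closest partners. Used alone, it could understate the total tenfold, presumably because anchored chromatin explores little space.

**Calling.** After two hours of weak induction, reads will be summed within nucleosome-depleted regions. A contact requires log2 enrichment above 0.7 over the no-array strain at adjusted P below 0.05. The outcome is the number of contacts on other chromosomes or farther than 30 kb, always tabulated with anchor distance.

**Interpretation.** A sparse result from the secondary array will be treated as a possible placement effect, however strong its local signal. Partners that it shares with the top of the primary ranking will go forward to targeted 3C. Pore dependence will be tested by deleting both MLP1 and MLP2.

**Limitation.** The chosen offset is not an established optimum, and differences between our arrays may partly reflect their surrounding chromatin.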